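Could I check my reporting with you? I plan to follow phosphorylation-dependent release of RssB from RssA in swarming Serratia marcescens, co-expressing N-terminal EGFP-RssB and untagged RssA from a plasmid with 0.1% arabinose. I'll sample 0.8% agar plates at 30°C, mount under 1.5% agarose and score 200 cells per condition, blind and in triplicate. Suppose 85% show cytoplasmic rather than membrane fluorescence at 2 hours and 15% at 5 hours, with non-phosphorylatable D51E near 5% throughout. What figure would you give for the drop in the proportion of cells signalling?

Let me work from the readout. Phosphorylated RssB leaves RssA at the membrane, so cytoplasmic fluorescence counts as signalling, and that goes from 85% to 15% of cells.

Could some of that cytoplasmic signal just be excess fusion protein with no RssA to bind, or cleaved EGFP? If so, D51E should look cytoplasmic too, and it stays near 5% at both times. That leaves little room for either, and supports reading the change as phosphorylation-dependent.

Should we subtract that 5%? It would give 80% and 10%, leaving the same absolute difference, so I'd keep the raw values and show the control alongside. The relative fall is 70 divided by 85, or about 82%, which is why the units need spelling out. For uncertainty, use the variation among your three replicates.

I'd report a drop of 70 percentage points in the proportion of cells signalling, from 85% at 2 hours to 15% at 5 hours, which is a relative decrease of about 82%.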